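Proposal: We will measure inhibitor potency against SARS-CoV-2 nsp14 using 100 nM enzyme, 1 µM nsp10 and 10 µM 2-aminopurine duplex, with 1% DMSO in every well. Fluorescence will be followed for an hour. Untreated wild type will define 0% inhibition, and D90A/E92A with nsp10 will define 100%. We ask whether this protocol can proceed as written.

Review: Solvent effects would ordinarily be my first query, but DMSO is matched throughout. The weaker point is that one end of the scale is assigned to a sample whose inactivity is unverified. Any turnover surviving in such a reference builds up with time and gets counted as no reaction.

Here, a compound that merely slowed wild type to the mutant's level would appear to block it completely, inflating potency. Findings on D90A/E92A vary for reasons still unknown. It can yield a gradual, nsp10-dependent signal with this reporter, while other laboratories detect none by FRET or gel.

Please define complete inhibition with enzyme-free substrate, and compare linear slopes. Pilot the mutant for the full hour, with a gel of the same preparation. Before attributing any rise to RNase, assay separately purified mutant and nsp10 individually and together at the proposed concentrations. Comparable activity from one would suggest contamination. Activity only in combination would support residual catalysis, while leaving wild-type carryover open.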